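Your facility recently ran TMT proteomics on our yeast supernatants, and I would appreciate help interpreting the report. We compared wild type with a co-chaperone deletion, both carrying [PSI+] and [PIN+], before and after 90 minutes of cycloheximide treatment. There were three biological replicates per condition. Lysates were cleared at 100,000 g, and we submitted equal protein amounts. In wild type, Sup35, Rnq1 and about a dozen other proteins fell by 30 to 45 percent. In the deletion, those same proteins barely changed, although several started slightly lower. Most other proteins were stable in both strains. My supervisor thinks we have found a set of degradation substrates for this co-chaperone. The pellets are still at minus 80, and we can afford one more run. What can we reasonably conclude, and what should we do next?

You can conclude that the net loss of these proteins from the soluble fraction during cycloheximide treatment depends on the co-chaperone, assuming the difference holds across replicates. You cannot yet call them degradation substrates, because a protein disappears from a 100,000 g supernatant whether it is destroyed or pelleted.

My best bet is that they moved into aggregates. Sup35 and Rnq1 are the proteins of your two prions, and existing aggregates can keep recruiting monomer after synthesis stops. The co-chaperone could promote this, for example by helping fragment fibers to make more growing ends. Alternatively, capture may continue in the deletion but be offset by faster release from aggregates, which also gives a flat signal. The other dozen may be coaggregating, so check them for Q/N-rich regions. Their lower starting levels in the deletion could mean that less was available to lose. Degradation remains possible, as does prion weakening or loss in the deletion, although loss should raise soluble Sup35 and Rnq1.

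Before spending the run, blot matched supernatants and pellets for Sup35 and Rnq1, loading equal cell equivalents, plus total lysate if you saved any. Solubilize pellets thoroughly in hot SDS with reducing agent, since amyloid otherwise stays in the well. Confirm both prions in both strains by SDD-AGE. Also repeat the chase by blot in both strains, with and without 3 mM guanidine to inhibit Hsp104. If guanidine restores the fall in soluble Sup35 in the deletion, release was probably masking capture. That need not hold for the other proteins, so check them separately.

I would use the last run on total lysates from the same twelve conditions and replicates, repeating the cultures if needed and lysing under strongly denaturing conditions without clearing. Stable totals with falling supernatants mean redistribution, whereas totals falling only in wild type support degradation. The stored pellets are the next best option, and could reveal the other dozen accumulating. However, most Sup35 is already there, so its gain may be too small to detect, and a flat pellet would not prove degradation.

For either design, ask us to test the strain by time interaction, and remember that equal protein loading gives relative abundance. If totals do fall, follow up by blot with proteasome inhibition in a drug-sensitized strain and a pep4 deletion. Calling them direct substrates would also need binding evidence.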